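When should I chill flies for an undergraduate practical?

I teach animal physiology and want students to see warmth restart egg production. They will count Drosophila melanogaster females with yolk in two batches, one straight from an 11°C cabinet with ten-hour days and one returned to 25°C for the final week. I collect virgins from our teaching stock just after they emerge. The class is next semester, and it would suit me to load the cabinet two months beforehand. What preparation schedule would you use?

Do a rehearsal this semester to find when your stock has the least yolk, then count backward so that class day lands there. If you cannot rehearse, load the cabinet three weeks ahead.

Two months is likely to blur your demonstration. These flies drift out of arrest while still cold, and by six to nine weeks about half can have yolk. A last-minute start is no better, since about half may also have it at one to two weeks, apparently because deposition begins before arrest sets in. You want the lull between those periods.

For the rehearsal, chill virgins within hours of emergence, just as you will for class. Older females or another temperature may behave differently. Open at least four separate vials of about ten flies on day zero and on days 7, 14, 21, 28, 42 and 63.

One egg chamber at stage 8 or later makes a fly positive. Write down the leading stage and any signs of degeneration too, and give the students the same rule. Train your eye on freshly emerged females, which should have no yolk, and week-old ones from 25°C, which should all have some.

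For each date, divide positives by the number dissected, n, to get p. Its standard error is sqrt(p(1−p)/n), so forty flies put a value near 50% within about 15 points at 95% confidence, ignoring differences among vials. Choose the bottom of the curve. My timings trace back to one laboratory, and some stocks keep a sizable yolky minority even at three weeks. If yours never drops far, rehearse with another.

Test the warm treatment as well by moving extra flies to 25°C on day 21. Some should contain mature eggs seven days later. After six weeks of chilling, recovery can be incomplete even with two warm weeks.

For the class itself, start the batch to be rewarmed one week before the other, so both get the same time in the cold.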